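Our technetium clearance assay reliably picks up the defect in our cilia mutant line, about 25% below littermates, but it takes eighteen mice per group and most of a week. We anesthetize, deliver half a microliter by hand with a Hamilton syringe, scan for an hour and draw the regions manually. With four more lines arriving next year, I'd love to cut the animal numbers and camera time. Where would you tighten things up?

I'd first try depositing tracer and scanning immediately after anesthetic overdose, with mice level and at 37°C. Expiratory airflow can clear tracer when cilia fail, so your 25% deficit may hide near-complete ciliary failure. Cilia keep beating after death, so the gap could widen enough to need only a handful of mice. This may not hold for your setup or line, so pilot three or four per genotype, checking that littermates clear near their live rate.

Delivery is probably your largest avoidable source of scatter. Half a microliter is a lot for a mouse airway, and hand injection varies in depth, speed and smearing. If eighteen per group reflects 80% power, your standard deviation is about 26% of the control mean. Reducing that to 18% would mean about ten mice per group, and 15% about seven.

1. Reanalyze your existing scans before using more animals. Truncate them at 5, 10, 15, 20 and 30 minutes and find the shortest window that preserves the separation. Also plot clearance against starting position and study day to see where the noise comes from.
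2. Mechanize delivery with a nanoliter injector, micromanipulator and depth stop. Aim for 50 to 100 nL at a fixed site, pausing before withdrawal. You will need more concentrated tracer to maintain counts.
3. Script the analysis. Anchor fixed-size regions to the initial deposit, correct for background counts and decay, and compare center-of-activity velocity with percent cleared. Set rules for rejecting misplaced deposits in advance, using only the first frame.
4. Standardize anesthetic and dose, time to delivery, posture and room humidity, and hold body temperature at 37°C with feedback control. Record breathing rate in live scans.
5. Prepare the next mouse while one is scanning. With 15-minute scans, two or three mice an hour is realistic, and more if field of view and resolution allow side-by-side imaging.

Validate the revised protocol on your known line with about eight per group, fixing the endpoint beforehand, since a window chosen from old data will look optimistic. If you keep live scans and day-to-day variation within mice still dominates, average two scans taken several days apart. That saves animals at the cost of camera time.

For the new lines, power for the smallest defect you care about, as they may be milder. Bead tracking on tracheas from mice already being culled is a cheap way to decide which to scan first.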